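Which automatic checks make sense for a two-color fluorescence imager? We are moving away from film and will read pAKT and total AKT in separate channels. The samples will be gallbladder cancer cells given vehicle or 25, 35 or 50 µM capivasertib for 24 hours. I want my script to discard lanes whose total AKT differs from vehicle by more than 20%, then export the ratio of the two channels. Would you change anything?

Remove the 20% filter. At those doses and that duration, capivasertib lowers total AKT signal in these cells while suppressing pS6, without significant viability loss. Your script could throw out successful treatments on any imager. The dimmer band may reflect reduced antibody binding.

The exported ratio needs company, too. This treatment raises pAKT, but a fading denominator exaggerates the rise: half the total AKT gives twice the ratio by itself.

Add actin, pS6 and a direct AKT substrate such as pPRAS40, since S6 receives other signals. Have the script divide each target by the actin in its lane, then by the same quantity for matched vehicle. Base the loading flag on actin.

Before hard-coding any thresholds, run your dose series about three independent times on the new imager, with viability plates in parallel. Use those runs to check both AKT channels and choose the limits.

For version one, code a pass as even loading plus reduced pS6 plus reduced pPRAS40. Export total AKT for reference, and let lanes pass with either a lower or an unchanged value.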